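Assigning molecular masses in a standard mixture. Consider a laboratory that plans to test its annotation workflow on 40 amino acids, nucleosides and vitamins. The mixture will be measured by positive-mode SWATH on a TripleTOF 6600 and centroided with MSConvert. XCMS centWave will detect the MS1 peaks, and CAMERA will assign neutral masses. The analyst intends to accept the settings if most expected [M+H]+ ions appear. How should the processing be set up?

Finding protonated ions is too easy a test. The default centWave prefilter, `c(3, 100)`, spares most of them but removes about 70% of their adducts and fragments, including nearly every sodium adduct. CAMERA relies on these companions, so half or more of the detected compounds receive no neutral mass. Adjusting peak width or mass tolerance does not restore them.

The essential change is to switch the filter off:

`CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)`

The share of compounds with a companion rises from about half to about nine in ten, with roughly 2.5 times as many features.

Then reduce the correlation cutoff in `groupCorr`, so that more companions stay grouped with their protonated ions. This annotates more compounds, although the ideal value and the cost in false merges remain open. Even without the prefilter, about a fifth of standards are missed or misassigned, so retain solitary ions as provisional [M+H]+. Accept the settings when the standards keep their companions and yield correct masses.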